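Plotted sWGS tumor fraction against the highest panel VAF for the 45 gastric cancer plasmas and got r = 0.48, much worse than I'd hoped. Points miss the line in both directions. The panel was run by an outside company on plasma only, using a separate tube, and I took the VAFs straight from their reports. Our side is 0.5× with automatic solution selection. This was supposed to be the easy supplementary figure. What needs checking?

Check the VAFs first. Without matched white cells, the highest may be clonal hematopoiesis (DNMT3A, TET2, ASXL1, sometimes TP53) or germline (near 50% or 100%). Exclude those suspects and use a likely truncal driver, avoiding amplified genes. Buffy coat sequencing would settle doubtful calls.

Next, inspect the ichorCNA plots for the worst outliers in each direction. Automatic selection can pick the wrong ploidy or fit noise, so rerun low-burden samples as diploid without subclones. Flat profiles with convincing mutations may be genuine MSI or genomically stable tumors. For the remaining outliers, check IDs, draw dates and processing delays between tubes.

Replot expecting VAF near half the tumor fraction (higher with LOH). At low VAFs, ichorCNA may drop to zero or plateau near 5%, so measure your floor with held-out healthy and known low-burden samples. Mark samples on any plateau or below about 3% tumor fraction as unquantifiable, and report Spearman's correlation, overall and for the low range, with your filtering rules.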